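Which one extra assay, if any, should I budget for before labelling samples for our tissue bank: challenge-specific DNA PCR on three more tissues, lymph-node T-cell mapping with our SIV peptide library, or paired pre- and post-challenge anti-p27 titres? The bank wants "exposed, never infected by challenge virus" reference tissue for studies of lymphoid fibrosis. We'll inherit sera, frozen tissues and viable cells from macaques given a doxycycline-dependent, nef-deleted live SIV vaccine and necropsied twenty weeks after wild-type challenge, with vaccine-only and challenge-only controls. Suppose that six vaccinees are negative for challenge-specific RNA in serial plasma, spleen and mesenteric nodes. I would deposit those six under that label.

The label makes a claim about each animal's whole history. Negative serial plasma argues against sustained systemic infection, and negative spleen and mesenteric nodes argue against expression there at necropsy. Neither excludes a brief or local infection that vaccine immunity contained. That gap matters for fibrosis studies, because collagen deposition can outlast the replication that provoked it.

Challenge-specific DNA PCR could reveal silent provirus, and a positive would be decisive. Yet three more tissues are still a small sample of the animal, and an infection that was cleared or lodged elsewhere would be missed. Immune memory is better suited to the question because it can persist without the virus being present in the sample.

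Paired anti-p27 titres offer one such record, but both viruses encode p27. A rise could reflect challenge infection or residual vaccine expression, while a small, contained infection might not boost an established titre. Vaccine-only controls would help with the general trend without identifying the source of one animal's response.

The nef deletion supplies a more specific record. The challenge virus makes Nef, whereas the vaccine cannot make the deleted portion. T cells recognising that portion would therefore point to challenge antigen, most plausibly produced by infected cells, since the inoculum itself carries little Nef. Responses to Gag or other shared proteins would not discriminate. Viable cells are available, vaccine-only animals can establish background, and challenge-only animals can show whether the assay detects known infection.

Budget for lymph-node T-cell mapping alongside those controls, making sure the library includes Nef peptides absent from the vaccine. Exclude from the reference set any of the six with a reproducible response to those peptides above vaccine-only background. If the challenge-only animals fail to respond, negatives are uninformative and the label should be withheld. Otherwise, deposit the nonresponders, but since a very limited infection might leave no detectable memory, word their entry as "vaccinated and exposed, with no virological or Nef-specific T-cell evidence of challenge infection".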